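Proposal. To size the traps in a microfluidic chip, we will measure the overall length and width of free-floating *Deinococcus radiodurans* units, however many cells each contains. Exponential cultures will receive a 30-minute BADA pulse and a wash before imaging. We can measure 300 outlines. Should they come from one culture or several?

Review. These measurements rely on an incorporated dye to draw a boundary, and any wall that fails to take up such a dye goes undrawn. That will happen here, because BADA, for unexplained reasons, leaves this species' growing septa essentially dark. A study of cell number or septal growth would need a membrane counterstain.

The omission matters only if the answer depends on internal walls, however. A trap catches the whole unit, whose dimensions are set by the outer wall, and BADA labels that. Showing the partitions would change neither length nor width.

Keep the staining as proposed. Measure 100 units from each of three cultures grown on separate days, so that the traps accommodate ordinary variation between cultures.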